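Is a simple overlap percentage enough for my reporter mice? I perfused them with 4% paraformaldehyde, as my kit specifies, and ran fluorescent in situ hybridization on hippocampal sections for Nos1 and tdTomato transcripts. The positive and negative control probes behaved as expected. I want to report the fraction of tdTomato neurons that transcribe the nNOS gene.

Yes, the ordinary calculation works here. Fixation becomes a concern when you detect nNOS protein with an antibody, because 4% paraformaldehyde probably masks its epitopes, and brief 1% fixation can reveal missed cells. Your probes bind RNA, so access to those epitopes plays no part in your count. Keep the kit's fixation and set the scoring threshold using your negative probe. Then calculate 100 × cells positive for both transcripts / all tdTomato-positive cells in each mouse, and summarize across animals as Nos1 mRNA overlap.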